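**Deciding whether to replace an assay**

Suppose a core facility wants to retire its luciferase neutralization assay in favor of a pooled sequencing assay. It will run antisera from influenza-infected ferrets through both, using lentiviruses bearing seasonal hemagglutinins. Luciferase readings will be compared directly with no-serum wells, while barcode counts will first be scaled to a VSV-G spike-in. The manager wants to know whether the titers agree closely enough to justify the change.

The verdict depends on an assumption that only the sequencing assay makes, namely that serum has no effect on the spike-in. With T for test counts and S for spike-in counts, the calculation is:

Fraction infectivity = (T/S with serum) ÷ (T/S without serum)

If the spike-in retains only a fraction c of its infectivity, the result is too high by a factor of 1/c. Sequencing then shows less neutralization than luciferase, and the facility could reject a sound readout because of its standard.

These antisera give particular reason to look. Reports indicate that sera from influenza-infected ferrets lower infection by VSV-G lentivirus but not by the same particles carrying the retroviral envelope RdPro. Sera from protein-vaccinated mice reportedly spare both. The explanation remains open, as does the effect of receptor-destroying enzyme and heating for 1 hour at 56°C, so those treatments cannot replace a direct test.

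1. Select a candidate. RdPro is a practical first choice for ferret sera, with its benefit still to be verified. A facility holding only VSV-G should test that before producing RdPro.
2. Process two or three of the antisera exactly as they will be processed for the benchmark.
3. Titrate them in duplicate against the candidate on a single plate, starting at the benchmark's highest serum concentration and including no-serum wells. Read infection directly, for example by reporter signal.
4. Accept the candidate if infection remains close to the no-serum value at every dilution. Otherwise, test the other envelope. If both are reduced, measure cell viability and scale counts to neither.
5. Add the accepted standard so that it supplies about 1% of the viral DNA recovered without serum. Retest it for any new serum species, source or treatment.

The facility should therefore schedule the control plate first, and base its decision about retiring luciferase on a benchmark run with a standard that passed.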